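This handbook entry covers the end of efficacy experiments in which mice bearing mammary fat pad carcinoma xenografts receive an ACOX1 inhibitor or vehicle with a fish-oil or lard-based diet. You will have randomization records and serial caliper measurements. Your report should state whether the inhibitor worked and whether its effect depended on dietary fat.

1. Prespecify viable cancer burden, keeping size and weight secondary. With fish oil, this treatment can deplete cancer cells without shrinkage, apparently leaving fluid, necrosis and possibly stroma instead.
2. After equal treatment periods, photograph, weigh, bisect, consistently drain and reweigh tumors, so that fluid is recorded separately.
3. Embed complete cross-sections gently and cut at least three evenly spaced levels, because damage can be patchy.
4. Stain for pan-keratin, vimentin and nuclei, with adjacent H&E, to distinguish cancer, stroma and necrosis.
5. **Score whole sections, accepting only non-necrotic, keratin-positive cells with intact nuclei.** Chosen fields and stained debris both conceal killing. Work blind with fixed thresholds.
6. Calculate each mouse's burden as drained weight × viable cancer area ÷ tissue area. Include necrosis and stroma, which contribute weight, but exclude skin, tears and cavities.
7. Test drug effects within diets and the interaction on log burden, since the response may depend on diet.
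8. Audit scoring manually and record section losses in each arm, because responders may tear. The supporting evidence is sparse, so confirm that composition explains any disagreement with size.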